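Can two groups score differently while being alike in the property of interest?

In perception experiments, observers sort briefly flashed, masked items by shape or by meaning. If one rule groups the hardest-to-see items together, it earns higher accuracy, probably because seeing nothing hints at the answer. That resembles better processing.

In experimental evolution, repeatability is scored as shared mutated genes divided by all mutated genes. Fleeting mutations private to one population swell only the denominator, so a treatment with many looks less repeatable even when its lasting changes are equally parallel.

Both scores respond to something besides their target.

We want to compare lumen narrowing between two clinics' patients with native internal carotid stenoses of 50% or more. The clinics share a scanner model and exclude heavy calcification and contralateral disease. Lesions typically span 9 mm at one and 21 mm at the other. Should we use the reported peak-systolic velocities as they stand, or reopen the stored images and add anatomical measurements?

| Case | Score | Target | Other input |
|---|---|---|---|
| Perception | Accuracy | Processing | Item visibility |
| Evolution | Gene overlap | Lasting parallelism | Fleeting mutations |
| Carotid | Velocity | Lumen area | Lesion length |

The resemblance is only logical, and the carotid mechanism is unknown. Contrary to resistance arguments, lesions of about 7 mm upward can show higher velocities with increasing length at the same area. The second clinic's patients could thus seem falsely tighter.

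Reopen the images. Length cannot be adjusted like an item's contrast or filtered out like a mutation, so it must enter the analysis.

- Measure the whole narrowing, L (mm), in its longest diastolic view.
- Estimate area roughly as 0.31 × L/(PSV − 2.02) mm², for peak-systolic velocities (PSV) well above 2.02 m/s.
- Since not every laboratory finds the effect, plot velocity against length divided by area wherever reference areas exist, and confirm that this fits better than area alone.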